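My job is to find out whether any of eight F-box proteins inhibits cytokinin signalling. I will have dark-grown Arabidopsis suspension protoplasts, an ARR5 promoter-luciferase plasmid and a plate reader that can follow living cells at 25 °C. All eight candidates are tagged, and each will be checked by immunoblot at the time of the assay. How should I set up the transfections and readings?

I might fret about candidates failing to express, but the blots will reveal that.

What needs thought is that I am looking for the loss of an increase, using a signal that starts forming before I ask for it. The longer such a signal collects, the harder an increase may be to see. And if the increase is small anyway, even abolishing it hardly shows.

My instinct would be to allow a night for the F-box proteins to appear. But that raises basal light and conceals most induction, presumably because luciferase is collecting too. I could end up with eight good blots and eight meaningless negatives.

I'll therefore begin readings six hours after transfection. Timing alone won't be enough, because this reporter responds feebly without an extra B-type regulator. Each 200,000 cells will get 3 µg reporter, 1 µg ARR2 plasmid and 2 µg candidate or empty vector, in five replicates, with ARR22 as a known inhibitor. Luciferin goes in at hour six, and 1 µM trans-zeatin or mock at seven. I'll integrate the next ten hours, subtract mock, and compare each candidate with the ARR2 control.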